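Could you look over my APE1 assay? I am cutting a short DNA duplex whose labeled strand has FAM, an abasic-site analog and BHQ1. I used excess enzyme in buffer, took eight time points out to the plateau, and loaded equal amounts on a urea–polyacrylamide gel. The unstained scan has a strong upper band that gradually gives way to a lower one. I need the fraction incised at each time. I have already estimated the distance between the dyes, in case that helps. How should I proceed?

Leave the distance estimate out. BHQ1 can stop doing most of its quenching during a denaturing run, and an intact strand may then exceed half the brightness of its product. A distance-based correction would read your strong upper band as a huge amount of substrate and badly underestimate incision. The quencher probably gets chemically modified, although the evidence is thin. Your time course can supply the right factor.

First, confirm the upper band's position against untreated DNA. Measure the upper band S and lower band P, subtracting background.

Next, provided the kinetics are first order, fit P(t) = Pmax × (1 − exp(−kt)) and S(t) = C + (S0 − C) × exp(−kt) together, sharing k. S0 is the starting signal and C is what remains at the plateau.

Then calculate f = Pmax/(S0 − C), the signal gained per unit of signal lost. Your fraction incised is P/(P + f × S), and that denominator should hold steady across all eight lanes. Keep f even if it is below two, since dropping it would somewhat overstate incision.

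If the bright upper band makes you doubt the probe, test its quenching in solution.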